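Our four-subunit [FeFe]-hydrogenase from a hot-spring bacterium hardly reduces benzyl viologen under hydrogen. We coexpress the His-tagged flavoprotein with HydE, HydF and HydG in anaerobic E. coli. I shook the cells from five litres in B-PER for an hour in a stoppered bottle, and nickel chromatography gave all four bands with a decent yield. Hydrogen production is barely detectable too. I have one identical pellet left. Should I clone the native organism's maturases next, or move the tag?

Break the remaining pellet by sonication in a buffer containing DTT and FMN before you clone anything. A detergent procedure like yours can cost well over nine-tenths of the activity and still deliver protein from the column. Your four bands therefore cannot tell you whether the enzyme was working before extraction.

Start by saturating the solutions with nitrogen and flushing the pellet with argon. Flush the suspension and extract as you make them. These measures can be enough to recover active enzyme, so you can give up the stoppered bottle.

Take up the cells in 50 mL of 50 mM Tris-HCl, pH 7.5, containing 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Stand the vessel in ice water, immerse the probe and keep argon flowing over the surface. Run 5 seconds on and 5 seconds off at roughly 20% amplitude for about 40 minutes of elapsed time, or until protein release plateaus. Keep the liquid under 10 °C.

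Centrifuge in sealed tubes for 20 minutes at 20,000 × g and 4 °C. Go straight onto nickel resin equilibrated with FMN-free buffer, then wash and elute.

Assay both the extract and the eluate, expressing rates per milligram. Start with about 20 µg of purified protein and follow benzyl viologen reduction at 578 nm and 37 °C, comparing hydrogen-saturated with nitrogen-saturated buffer. Then check hydrogen evolution from reduced methyl viologen. Activity with natural partners needs its own assay.

If your resin is compatible, also compare portions with and without fresh dithionite. It reportedly prolongs activity in some single-subunit hydrogenases, but its value here is unknown.

Support for this switch is limited, and recovery would not reveal whether detergent, oxidation or cofactor loss was responsible. If the sonicated material is inactive too, maturation and tag position become reasonable suspects.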